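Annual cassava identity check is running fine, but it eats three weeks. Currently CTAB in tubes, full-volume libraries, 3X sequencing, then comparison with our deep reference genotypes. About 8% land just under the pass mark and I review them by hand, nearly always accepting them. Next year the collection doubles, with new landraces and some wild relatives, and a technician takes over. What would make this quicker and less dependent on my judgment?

I'd fix the scoring first, then move the bench work into plates. Borderline samples that you nearly always accept suggest the pass mark sits inside the normal spread of true matches, probably because 3X often misses one allele at cassava's many heterozygous sites.

- Score from genotype likelihoods, which allow for depth. Picard CrosscheckFingerprints does this, given a map of a few thousand well-spaced, single-copy SNPs. Compare each sample against every reference, so that swaps identify themselves.
- Calibrate on your past runs, including confirmed mix-ups and close relatives. Set pass, repeat and fail limits from those distributions, and test them on a different year. Group known duplicate clones so that ties don't trigger reviews.
- Give the technician a one-page rule. Clear matches pass, thin or ambiguous data get one repeat, and mismatches or mixtures get a fresh leaf. Only second failures reach you.
- Collect young leaf punches straight into barcoded 96-well racks, bead-mill them, and use plate CTAB with PVP or a magnetic bead kit. Include a blank and two known clones in different positions on each plate to expose plate swaps.
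- Try quarter-volume tagmentation libraries at about 1X. Downsample old reads first to confirm that this still separates relatives.

Sequence each new accession once at 20 to 30X to establish its reference and catch duplicates. Calibrate the wild relatives separately, as they may map less well and vary little at cassava SNPs. Any kept as seed populations need a population comparison, since individuals won't match exactly. If an accession keeps failing without matching anything else, run two routine libraries from its reference DNA before calling it mislabelled, since some genotypes may score poorly even against themselves. If those score equally low, use them to set its own pass mark, checking that it still excludes relatives.

If identity is all you use the data for, outsourcing a panel of roughly 50 to 100 KASP markers, or DArTseq, would save the most labour. KASP suits cultivated clones, while DArTseq copes better with wild material, but check turnaround times.

Before the handover, have the technician run one plate by both methods with a few swaps that you've secretly planted. If those are caught without your help, the process is ready.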